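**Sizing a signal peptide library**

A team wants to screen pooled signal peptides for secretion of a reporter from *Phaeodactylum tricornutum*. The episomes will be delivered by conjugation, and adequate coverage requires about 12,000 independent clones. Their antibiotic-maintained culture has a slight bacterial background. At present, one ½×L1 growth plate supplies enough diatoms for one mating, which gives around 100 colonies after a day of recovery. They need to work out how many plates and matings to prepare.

Each independent clone begins with a diatom receiving an episome. If one mating gives c clones, a target of T requires M = T/c matings. If each growth plate supplies m matings, the number of plates is P = T/(cm).

Simply scaling up gives 120 matings and 120 plates. However, both terms in the denominator depend on the medium used before mating. Diatoms raised with 5% LB are about twice as plentiful, making m roughly 2. Cell for cell, they also give about twice the exconjugants, making c roughly 200. The projection falls to 60 matings and 30 plates.

The team should therefore spread recipients on ½×L1 agar containing 5% LB four days ahead and grow them in the light at 18°C. Their slight bacterial background is compatible with this, as long as microscopy shows no overgrowth. Each mating should receive 10⁸ diatoms. Recovery can stay at one day, since extra colonies from waiting longer may be siblings.

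The doublings are estimates from narrow evidence, so a pilot with both agars at matched density should set the final c and m.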